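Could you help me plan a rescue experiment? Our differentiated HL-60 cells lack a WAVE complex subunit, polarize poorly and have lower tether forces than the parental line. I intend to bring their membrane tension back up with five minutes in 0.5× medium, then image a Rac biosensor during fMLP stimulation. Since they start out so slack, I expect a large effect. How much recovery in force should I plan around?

Plan around none. These cells carry enough folded membrane to accommodate even a doubling in volume, apparently without lasting tightening, and starting slack does not make them more responsive.

Findings differ between labs, so test yours first. Measure each cell's tether force before dilution and at five minutes, and include an isotonic exchange control. Collect enough pairs for the confidence interval to distinguish no change from your smallest meaningful rise.

If Rac polarity recovers while force stays flat, don't credit tension. Consider shape, curvature or osmotic effects, and try confinement as an independent deformation.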